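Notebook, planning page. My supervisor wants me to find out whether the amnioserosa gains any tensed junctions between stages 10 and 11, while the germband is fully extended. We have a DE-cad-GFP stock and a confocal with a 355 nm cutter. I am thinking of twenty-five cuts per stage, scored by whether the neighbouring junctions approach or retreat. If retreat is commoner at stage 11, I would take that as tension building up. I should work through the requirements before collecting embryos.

The weak point is treating every retreat as tension. Amnioserosa junctions usually move toward a cut within about five seconds, and the occasional outward movement goes with cutting the nucleus below. This is a correlation picked up in the course of cutting, not the outcome of a designed comparison. Still, with cadherin alone I could mistake a difference in nuclear hits for a difference in tension.

I cannot solve that just by aiming well. Many nuclei run past their own cell's borders and under the neighbours, and the laser does damage above and below its focus. Perhaps the ruptured nucleus drives the movement, or perhaps a junction over a bulging nucleus really is stretched. In neither case would I have a clean junction measurement.

So my procedure is as follows.

1. I will combine Histone-RFP with DE-cad-GFP before starting. This is the essential change, since I cannot recover a missing nuclear channel afterwards.
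2. I will acquire both colours as z-stacks at 0.3 µm steps, deep enough to include the nuclei under the target.
3. For every cut, I will go through the slices before and after the shot and write down whether a nucleus was struck, including any belonging to a neighbouring cell.
4. I will overlay projections from 0.8 s before and 4.8 s after cutting, and score the movement as inward or outward.
5. I will measure uncut tissue over the same interval, so that drift does not get scored as a response.
6. I will cut germband junctions with the same settings as my reference for true recoil.

I expect mostly inward movement at both stages, and I can accept that as it stands. My table will show nuclear hits in their own column. I will claim a gain in tensed junctions only if outward movement becomes more frequent at stage 11 among cuts that leave the nuclei intact.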